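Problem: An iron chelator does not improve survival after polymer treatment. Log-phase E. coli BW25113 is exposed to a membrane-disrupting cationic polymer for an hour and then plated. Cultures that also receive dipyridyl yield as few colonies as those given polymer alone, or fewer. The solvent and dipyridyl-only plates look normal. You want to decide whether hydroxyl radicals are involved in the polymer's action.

Measure the radical signal in cells receiving polymer and dipyridyl together. Normal control plates do not validate that combination, because dipyridyl can be harmless alone yet intensify the signal, DNA breaks and killing under membrane stress. How often this happens is unknown, and other membrane-active agents show protection, so verify it for your polymer.

Use hydroxyphenyl fluorescein (HPF) and flow cytometry, with no-dye controls. Run polymer and solvent at 0, 250 and 500 µM dipyridyl in three or more independent cultures. Plate each, and compute log10(CFU without polymer / CFU with polymer) per dose.

- If HPF stays high or increases, report the test as inconclusive. Extra killing indicates a chelator interaction.
- If HPF returns to baseline but cells still die, radicals are probably not needed.
- If HPF and killing decline together, radicals may be involved.

In every case, repeat both measurements with and without oxygen, leaving out dipyridyl. Pregrow anaerobically, purge the medium, and confirm that an obligate aerobe fails to grow. Full anaerobic killing shows that reactive oxygen is dispensable, though it could still contribute in air.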